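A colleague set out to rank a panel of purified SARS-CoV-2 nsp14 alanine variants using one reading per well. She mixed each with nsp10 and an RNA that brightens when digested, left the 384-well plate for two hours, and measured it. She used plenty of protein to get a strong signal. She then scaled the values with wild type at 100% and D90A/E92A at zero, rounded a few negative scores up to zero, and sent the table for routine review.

The table assumes that D90A/E92A does nothing, which needs checking with her own protein. Findings are mixed, ranging from slow nsp10-dependent cleavage to none detectable, and the reason is unknown. Her negative scores could be noise, but substitutions outside the catalytic motifs can also be more disabling than those within them.

She should set zero with enzyme-free RNA and calculate conversion as (F − F_RNA)/(F_free − F_RNA), using equimolar RNA and free reporter. If the double mutant exceeds the blank, she should test separately purified mutant alone, nsp10 alone and both together at matched concentrations. Similar activity from one protein suggests contaminating RNase. Activity requiring both supports intrinsic catalysis without excluding wild-type carryover. A gel of the same preparation provides a further check.

The late reading also compresses differences, because slow enzymes continue after wild type finishes. She should read repeatedly, well past the wild-type plateau, and rank by lag and subsequent slope per unit enzyme. Flat variants should be listed as having no detected activity, with the conditions and detection limit.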